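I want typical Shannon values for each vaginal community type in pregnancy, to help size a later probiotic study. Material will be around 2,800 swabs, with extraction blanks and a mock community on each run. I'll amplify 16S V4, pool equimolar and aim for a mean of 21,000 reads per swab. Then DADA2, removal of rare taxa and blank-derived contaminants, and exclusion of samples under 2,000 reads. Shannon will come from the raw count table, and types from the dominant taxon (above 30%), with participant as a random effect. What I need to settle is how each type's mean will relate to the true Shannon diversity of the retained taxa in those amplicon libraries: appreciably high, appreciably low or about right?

Let's first mark our target, which is the diversity of the retained taxa in the amplicon libraries. Swabs release cells unevenly, lysis favours some cell walls, and primers and PCR favour some templates. All of these can separate the library from the woman's true community, but they act before our reference point. Reagent DNA and rare-taxon filtering also largely drop out, since removed taxa are excluded from both the estimate and the target.

Now we follow the library onwards. Equimolar pooling changes how many reads each sample gets, while leaving its internal proportions alone. Clean-up beads and the flow cell can select by length, but V4 amplicons are nearly the same size. Sequencing errors and index misassignment could add false diversity, especially to nearly pure Lactobacillus samples. DADA2 corrects most of the errors, and stray reads at roughly 0.1% would add only about 0.01 natural-log units. We would need much heavier leakage to alter a study plan.

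That leaves raw counts at unequal depths, which tend to underestimate Shannon. We can approximate the bias as the number of taxa minus one, divided by twice the read count. For a diverse sample with 100 retained taxa at the 2,000-read floor, we get roughly 0.025, against a Shannon value of perhaps 2 or more. At 21,000 reads, it is about 0.002. For a Lactobacillus-dominated sample with 20 taxa, it is roughly 0.005 even at the floor. Very rare taxa make this approximation imperfect, but they carry little weight in Shannon.

So we should expect each type's mean to be about right, with a sampling shortfall of roughly 0.01 or less, far smaller than the variation between women. We can use these means and their spreads to size the probiotic study, provided it uses the same pipeline and logarithm base.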